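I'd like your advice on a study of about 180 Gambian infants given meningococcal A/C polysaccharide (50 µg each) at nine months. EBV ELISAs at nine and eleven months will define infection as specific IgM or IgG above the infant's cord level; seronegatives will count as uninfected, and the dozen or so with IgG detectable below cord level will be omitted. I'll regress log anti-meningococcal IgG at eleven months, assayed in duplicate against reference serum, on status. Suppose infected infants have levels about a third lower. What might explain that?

EBV IgG below the cord level could be leftover maternal antibody, so your dozen omitted infants may really be uninfected. Losing them would matter only if their vaccine responses were very unusual. Suppose half the remaining infants are uninfected. The dozen would then make up about an eighth of that group if restored, and even with responses half those of the others, they would lower its geometric mean by only about 8%. Erasing your difference would require responses roughly 25-fold lower. Traces of maternal EBV antibody give no reason to expect that, so the exclusion is reasonable and would not explain the result.

The leading biological explanation is that EBV dampens the response to polysaccharide. These antigens stimulate B cells with little T-cell help, relying on marginal-zone-type cells that are still immature at nine months. EBV infects B cells and alters their activation and differentiation, while the antiviral response changes the cytokine environment around them. Either could reduce the production of specific antibody.

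Your two bleeds let you explore timing. A deficit in infants already infected at nine months would fit an effect present when the vaccine was given, whereas many later converters will have made much of their response before infection. Report groups A and C separately, as geometric mean ratios with confidence intervals. A ratio near 0.67 with an interval excluding one would establish an association consistent with this mechanism, though an observational comparison cannot prove the cause.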